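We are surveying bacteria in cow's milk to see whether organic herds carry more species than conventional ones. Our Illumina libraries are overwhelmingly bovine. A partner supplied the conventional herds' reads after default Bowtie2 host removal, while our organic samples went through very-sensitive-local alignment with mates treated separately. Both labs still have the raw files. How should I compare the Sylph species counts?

Reprocess all the raw files under both settings before comparing herds. Use one bovine reference, keep only fully surviving pairs, and hold Sylph's settings constant. Calculate 1 − (sensitive count / default count) for each sample, then compare farming systems within each filter.

In human nasal material, the stricter setting can erase about two-thirds of species calls, enough to swamp a farming effect. Whether milk behaves similarly needs measuring. Similar abundance profiles and harmless-looking viral simulations cannot settle this, because rare bacteria drop out first. Report both results, since neither is established as correct.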